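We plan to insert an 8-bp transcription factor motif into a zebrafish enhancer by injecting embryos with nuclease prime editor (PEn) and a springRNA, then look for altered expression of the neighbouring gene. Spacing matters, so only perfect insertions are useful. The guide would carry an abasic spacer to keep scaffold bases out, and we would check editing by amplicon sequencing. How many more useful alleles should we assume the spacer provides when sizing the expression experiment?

Start from the reads. Each is unedited, exact, scaffold-containing or otherwise faulty. Call the counts U, E, S and F.

Precision = E / (E + S + F).

Yield = E / (U + E + S + F).

The expression experiment depends on the share of all enhancer copies carrying the perfect motif, which yield estimates. Rearranging gives yield = precision × fraction edited.

The tempting forecast moves S into E. In zebrafish embryos, however, the spacer shrinks the scaffold share with no detectable growth in the exact share. If the edited fraction halves while the exact share holds, precision doubles and you have no additional useful enhancers. S therefore contributes nothing to the forecast.

What does raise E is a homology arm. For short inserts, a pegRNA with an arm of 13–14 nt and a primer-binding site of 10–13 nt gives several times the springRNA's yield.

So assume no gain from the spacer. Order that pegRNA, sequence about ten individual embryos alongside ten given the matched springRNA, and size the expression experiment from the measured yield.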